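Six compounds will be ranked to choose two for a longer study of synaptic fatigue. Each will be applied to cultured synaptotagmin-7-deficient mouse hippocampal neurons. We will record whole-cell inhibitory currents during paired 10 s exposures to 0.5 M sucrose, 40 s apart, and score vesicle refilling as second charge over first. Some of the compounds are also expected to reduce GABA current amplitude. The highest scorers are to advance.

Compounds that reduce current amplitude could score well without improving refilling. In these synaptotagmin-7-deficient cultures, access resistance between electrode and cell roughly doubles from one exposure to the next. Circuit theory says this should lower scores, and lower them less when currents are small. Because the size of that distortion is unresolved, we will test the ranking itself.

Pipette capacitance will be cancelled, and a 5 mV hyperpolarizing step will precede each exposure by 100 ms. Dividing the step by peak capacitive current will estimate resistance. For every compound and vehicle, we will list both resistances, their ratio and the voltage errors, calculated as current I times uncompensated resistance R.

Should errors be appreciable relative to V, the holding potential's distance from reversal, our first attempt at a remedy will be series resistance compensation tuned before each exposure. We will also recompute traces pointwise as I/(1 − IR/V), in magnitudes, then remove steady current, integrate and rank again. Scores will then denote relative recovery at 40 s, and only compounds that keep their advantage will advance.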